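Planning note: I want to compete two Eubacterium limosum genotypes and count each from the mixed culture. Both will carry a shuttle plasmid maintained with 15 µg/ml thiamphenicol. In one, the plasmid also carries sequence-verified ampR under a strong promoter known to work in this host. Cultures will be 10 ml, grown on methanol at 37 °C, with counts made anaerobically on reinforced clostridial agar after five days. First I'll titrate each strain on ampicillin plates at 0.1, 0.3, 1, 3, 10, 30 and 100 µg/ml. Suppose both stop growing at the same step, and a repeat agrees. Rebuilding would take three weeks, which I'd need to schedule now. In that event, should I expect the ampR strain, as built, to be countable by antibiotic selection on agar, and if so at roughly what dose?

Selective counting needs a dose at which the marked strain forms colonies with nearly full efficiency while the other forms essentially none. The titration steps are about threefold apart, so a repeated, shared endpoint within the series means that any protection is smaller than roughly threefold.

That bound applies to ampicillin on this agar, and it does not show that the enzyme is absent. The gene is verified, its promoter works, and thiamphenicol maintains the plasmid up to plating. A beta-lactamase giving modest protection would fit all these facts as well as an inactive one would, and its margin might be different against another penicillin.

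No argument from the stated facts can choose between those readings. It is simply an empirical property of E. limosum that ampR can fail with ampicillin on plates yet protect against carbenicillin, with selection possible from about 15 to 25 µg/ml. Carbenicillin is the more stable drug, but that is only a suspected explanation. The range is less than twofold wide, so repeating the same threefold series with the new drug could miss it entirely.

The strain as built should probably be countable near 20 µg/ml carbenicillin, and the rebuild should be left unscheduled. Plating both strains at 10, 15, 20, 25 and 35 µg/ml will locate the window under these conditions. With so little room for error, the working dose should be one at which diluted marked cells give about as many colonies as on drug-free agar while the competitor gives none.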